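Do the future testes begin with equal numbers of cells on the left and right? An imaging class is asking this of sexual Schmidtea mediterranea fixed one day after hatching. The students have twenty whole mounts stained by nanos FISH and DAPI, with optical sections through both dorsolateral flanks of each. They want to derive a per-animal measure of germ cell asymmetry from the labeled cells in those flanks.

Begin with how a cell enters the data. The probe reports nanos RNA wherever it occurs, so a regional count equals the germ cells present plus any other cells making that transcript. It measures germ cells only when the second term is negligible.

That condition fails ventrally beside a hatchling's brain, where ovaries form. About six in ten nanos cells there lack piwi-1 and are probably somatic, so the raw count is around 1/0.4, or 2.5, times the germ cell number. In that region one counts nanos/piwi-1 double positives. Requiring klf4l instead would drop nearly half the female cells.

The class is scoring the dorsolateral flanks, where virtually all nanos cells also express piwi-1. The extra term vanishes, and ordinary counting can proceed.

1. Set the same anatomical boundaries on both sides, and confirm each animal's orientation so that left and right are not exchanged.
2. Check that both stacks span the full depth of the labeled tissue and have comparable image quality.
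3. Move through the sections and mark each nucleus surrounded by nanos signal. Count it once, even if it appears in several slices.
4. Call the totals L and R. These are the male germ cell counts, with no adjustment.
5. Take the difference, L − R. Because animals with more cells can show larger differences, divide by the total to obtain A = (L − R)/(L + R). Zero means balance, and positive values mean more cells on the left.
6. Average A across the twenty animals. If the values are roughly normal, a 95% confidence interval is the mean ± 2.09 × s/√20, where s is their standard deviation.
7. Plot the individual values too, since opposite imbalances cancel in a mean.

An interval excluding zero supports a consistent bias toward one side. The slides already in hand can answer the question.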